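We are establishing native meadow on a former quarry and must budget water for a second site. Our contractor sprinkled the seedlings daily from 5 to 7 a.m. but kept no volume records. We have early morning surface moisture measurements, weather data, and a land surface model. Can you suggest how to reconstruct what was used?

Adjust the simulated amount until moisture matches your measurements, keeping all watering within the contractor's two hours. Spread over the whole day, identical water can leave the model drier on average, which the fit repairs by inventing more. As little as 0.01 cm³/cm³ can shift the answer by a fifth, so you might budget half again too much while tracking weekly changes beautifully.

Not every group finds this. Check by simulating equal volumes both ways, then increasing the all-day volume until moisture agrees at your measurement times. That increase approximates the error.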